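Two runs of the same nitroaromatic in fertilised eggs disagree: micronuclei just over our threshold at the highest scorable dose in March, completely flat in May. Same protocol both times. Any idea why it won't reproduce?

Most likely you have a borderline result falling either side of the threshold through ordinary variation. With six eggs and 1,000 cells each, a few micronuclei can change the call, so for now it's equivocal. I'd check these in order:

1. Counting noise or scorer drift could explain it all. See whether one egg drove March's result or the solvent background moved, then mix and recode both slide sets and have one reader score 3,000 cells per egg. If the gap closes, you have your answer.
2. Exposure may have differed, as many nitroaromatics dissolve poorly and some are light sensitive. Better survival at the same dose in May would point here. Use fresh, light-protected solutions and verify the concentration.
3. The egg batches may have differed in developmental stage or metabolism, including nitroreduction. Compare flock, storage time and incubator records. A normal cyclophosphamide response won't exclude this, because its activation is different.

If it remains unclear, do one deciding run with four doses about 1.3-fold apart around March's top dose, aiming for ten scorable eggs each. Fix the criteria beforehand, including at least 40% viability. A dose-related or repeated increase is positive, while a flat result up to toxic doses supports a negative. If toxicity caps day 8 dosing below 1 mg/egg, though, retest with a single day 9 dose and day 11 sampling before calling it negative. Redo the range finding, as older embryos may tolerate enough to show a clear response.

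Should the compound be Ames positive, as many nitroaromatics are, a negative here won't clear it, and gene mutation will need its own follow-up.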